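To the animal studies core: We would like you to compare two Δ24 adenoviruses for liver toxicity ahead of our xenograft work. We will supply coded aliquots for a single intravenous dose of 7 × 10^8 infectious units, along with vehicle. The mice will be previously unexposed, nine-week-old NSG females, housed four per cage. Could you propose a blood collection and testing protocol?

Thank you for the request. The outcome you want compared can develop in separate waves. Whenever that is so, a test may be normal because damage has passed or because it has yet to begin.

For these viruses, the first wave tracks the death of Kupffer cells, the liver's macrophages, and is probably due to capsids. The second is linked to viral gene expression. Some Δ24 vectors show only the first in BALB/c mice, but at least one can cause injury requiring euthanasia by 48 hours in NSG mice. Whether strain or backbone explains this is untested, so skipping either window could falsely clear one of yours.

We propose bleeding all groups, vehicle included, at 12 and 48 hours for ALT, AST and LDH, because neither sample alone demonstrates safety. Given the disagreement between labs, please allow for a small pilot at 6, 12, 24, 48 and 72 hours to check those choices. We will monitor weight and clinical signs through 72 hours. Before we dose, send us each stock's particle count and agree humane endpoints with our veterinarian.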